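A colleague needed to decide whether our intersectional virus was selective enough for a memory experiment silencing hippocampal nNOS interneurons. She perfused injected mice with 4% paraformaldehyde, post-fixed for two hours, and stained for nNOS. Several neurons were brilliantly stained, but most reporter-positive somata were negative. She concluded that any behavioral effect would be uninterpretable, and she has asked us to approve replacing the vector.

Replacing the vector is premature. Even with a short post-fix, 4% paraformaldehyde can conceal nNOS in roughly half the somata that would otherwise stain, while sparing the brightest. She should fix new tissue briefly in 1%, avoiding 4% perfusion, and stain both preparations together, since the gain may depend on her antibody. Pyramidal cells will probably stain too and cannot be her negative control. She should then recalculate double-positive over reporter-positive somata per mouse, remembering that this omits cells stained only in their processes. That recount, alongside controls lacking either recombinase, should decide the vector's fate.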